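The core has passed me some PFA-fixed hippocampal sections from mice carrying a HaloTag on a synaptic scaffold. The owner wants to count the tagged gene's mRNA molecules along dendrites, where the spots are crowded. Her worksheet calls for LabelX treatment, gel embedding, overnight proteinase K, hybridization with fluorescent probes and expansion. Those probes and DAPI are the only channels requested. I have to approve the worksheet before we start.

I should run the worksheet as written, digestion included. I would hesitate if we were quantifying a dye bound to HaloTag, because cutting or unfolding the protein can let that dye escape. For such a job at twofold, I would use light anchoring and a gel rich in acrylamide and low in acrylate, then expand in water without softening. Even that needs a test section, as it has not held up uniformly across labs.

Here the readout is RNA. LabelX couples it to the polymer independently of protein, and the fluorescent probes arrive after digestion. Destroying the tag costs us nothing, while removing protein helps probes enter and the gel swell evenly.

So I'll anchor, embed and digest under RNase-free conditions, wash out the enzyme, hybridize, and expand in the dilute salt buffer that keeps our probes bound. On the first section I'll measure the expansion factor from landmarks and look for tearing, with a no-probe control alongside to show background. Then I'll process the batch and count spots.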